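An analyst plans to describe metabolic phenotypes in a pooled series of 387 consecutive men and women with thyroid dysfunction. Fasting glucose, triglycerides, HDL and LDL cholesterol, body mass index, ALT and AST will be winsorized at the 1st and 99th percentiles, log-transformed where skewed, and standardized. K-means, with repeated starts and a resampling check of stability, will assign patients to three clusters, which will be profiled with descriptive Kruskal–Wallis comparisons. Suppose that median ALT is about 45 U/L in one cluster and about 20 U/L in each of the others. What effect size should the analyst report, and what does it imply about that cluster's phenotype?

The obvious reading is that one cluster has substantially higher ALT. Its median exceeds the others by about 25 U/L, a ratio of about 2.25. A median of 45 U/L also puts half or more of its members above a typical upper reference limit of about 40 U/L, whereas 20 U/L is comfortably normal.

Because the series pools the sexes and men tend to have higher ALT, one might ask whether this cluster simply contains more men. For that to explain the result, the sex difference would have to be at least as large as the cluster difference. Typical male values exceed female values by roughly 5 to 10 U/L, or about 1.3- to 1.5-fold. Even an entirely male cluster compared with two entirely female clusters would therefore fall well short of a 25 U/L gap, and a realistic imbalance, say 60% men against 25%, would contribute only about 2 to 4 U/L.

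The obvious reading holds. The analyst should report a median difference of about 25 U/L, or 2.25-fold, alongside each cluster's median and interquartile range. If a rank-based measure is wanted, epsilon-squared is H/386, calculated from the Kruskal–Wallis statistic on the individual data. The cluster represents a phenotype with mildly elevated ALT, which would be compatible with metabolic fatty liver if its BMI and triglycerides are also high.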